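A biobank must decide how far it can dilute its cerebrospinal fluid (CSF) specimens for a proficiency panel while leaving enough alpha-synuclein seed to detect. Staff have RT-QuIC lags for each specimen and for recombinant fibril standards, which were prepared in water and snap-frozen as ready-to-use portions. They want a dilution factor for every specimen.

Lags arise as seeds grow to detectability, approximately following lag = a − b × log10(C). The dilution factor is C divided by the target concentration, so standards running h hours early multiply it by 10^(−h/b).

Freeze-thawing in water can cause exactly this, particularly in weak standards and with repeated cycles, while CSF dilutions seem stable. Evidence is sparse, so compare frozen and fresh series yourself.

Recalculate C using fresh standards in seed-negative CSF. Because CSF can itself quicken or suppress seeding, test one spike across several donors and treat the resulting factors as approximate.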